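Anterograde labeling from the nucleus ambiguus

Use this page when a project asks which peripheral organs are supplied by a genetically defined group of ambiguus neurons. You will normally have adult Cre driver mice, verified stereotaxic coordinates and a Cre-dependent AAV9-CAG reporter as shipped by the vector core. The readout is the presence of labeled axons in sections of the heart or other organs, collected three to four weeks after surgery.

1. Bring the stock down to 1–2 × 10¹² vg/ml in cold sterile PBS, usually a tenfold dilution. This step matters most. Long axons invite high titers, but AAV in the ventrolateral medulla can reportedly make mice abruptly ill two to three weeks later, before tissue is due.
2. Deliver 50 nl to each of three points spaced about 300 µm rostrocaudally to reach the scattered neurons, waiting five minutes before retracting. The right side suffices for cardiac ganglia.
3. Log titer (vg/ml) × volume (nl) × 10⁻⁶ so that doses can be compared. Aim for 1.5–3 × 10⁸ vg per side.
4. Test every new lot over the entire survival period, because no safe limit has been defined. Set humane endpoints, inspect weight, breathing and activity daily, and cut the dose after any late decline.
5. Stain sections for the reporter and PGP9.5, then apply 0.1% Sudan Black. Better detection reveals faint axons without more vector.
6. Verify label in ChAT-positive ambiguus neurons and none in Cre-negative mice or the dorsal motor vagal nucleus, since stray expression confounds the map.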